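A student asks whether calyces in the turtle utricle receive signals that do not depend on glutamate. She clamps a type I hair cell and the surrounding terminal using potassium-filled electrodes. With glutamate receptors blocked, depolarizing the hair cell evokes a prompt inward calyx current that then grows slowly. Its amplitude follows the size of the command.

**Why is this insufficient evidence of transmission?** An unsealed presynaptic electrode releases potassium when depolarized, producing the same pattern despite the blockers.

**What matters most to verify?** In the same sweeps, before leak subtraction, the hair cell must retain membrane capacity transients and voltage-gated currents. She should reject sweeps in which that electrode behaves like a plain resistor.

**Which calyx features would suggest an artifact?** The jumps at onset and offset would mirror each other, and the slow time constant would roughly equal that from stepping the calyx itself by +10 mV.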